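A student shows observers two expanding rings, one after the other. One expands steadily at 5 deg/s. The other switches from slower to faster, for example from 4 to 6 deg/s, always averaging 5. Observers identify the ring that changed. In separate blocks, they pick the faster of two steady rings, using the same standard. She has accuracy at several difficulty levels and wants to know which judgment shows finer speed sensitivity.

1. The step straddles the steady ring's speed. What does that mean for scoring?

Observers can answer without seeing any change, by choosing the ring that finishes faster. In the 4-to-6 trial, that cue is only 1 deg/s. She should fit accuracy against d = end speed − 5, and fit the steady task against Δ = test speed − 5. She then reads both thresholds at the same accuracy and plots d/5 beside Δ/5.

2. Suppose both thresholds were 1 deg/s. What would dividing the full step by its starting speed suggest?

It would give 2/4 = 0.50 against 1/5 = 0.20, making an equally sensitive observer look 2.5 times worse. The full step belongs in a labelled second analysis.

3. How should she interpret d/Δ?

She should estimate it within observers, with a confidence interval. Given equal, independent Gaussian noise on each speed estimate, comparing end speeds predicts 1, and comparing the changes within the intervals predicts 0.71. A ratio reliably above 1 suggests a real cost. A ratio near 1 fits end-speed comparison without proving it.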